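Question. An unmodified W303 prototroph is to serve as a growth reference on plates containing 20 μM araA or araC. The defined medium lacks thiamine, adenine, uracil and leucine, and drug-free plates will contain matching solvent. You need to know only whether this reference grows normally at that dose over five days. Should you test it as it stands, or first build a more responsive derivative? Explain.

Model answer. Solvent toxicity cannot be mistaken for a drug effect, because the controls contain the same amount.

Both compounds need cellular activation, and a cell that fails to activate a compound can seem able to withstand its damage. On this medium, yeast is insensitive mainly through poor initial phosphorylation, although uptake suffices. Anyone comparing replication mutants would therefore add human adenosine kinase and deoxycytidine kinase, which sensitise it to both drugs without a foreign transporter.

Poor activation misleads, however, only when growth is taken as evidence about coping with the active drug. Here the question is whether this particular strain grows. Its weak phosphorylation is part of the true answer, and a derivative would report on different cells. Test the reference unchanged, spotting threefold dilutions with and without each drug, and accept it if growth matches throughout the five days.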